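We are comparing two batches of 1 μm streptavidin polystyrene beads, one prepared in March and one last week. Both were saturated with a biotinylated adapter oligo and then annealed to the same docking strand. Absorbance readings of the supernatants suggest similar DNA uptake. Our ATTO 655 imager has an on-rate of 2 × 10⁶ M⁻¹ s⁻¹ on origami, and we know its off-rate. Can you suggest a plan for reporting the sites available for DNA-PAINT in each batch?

Count individual binding events over each entire bead, and convert them to sites with a kinetic simulation. Absorbance includes DNA that imagers never reach. Your coating may give only hundreds of accessible sites against a nominal capacity of hundreds of thousands, although that expectation rests on a single product.

Use HILO with an astigmatic lens and 100 ms frames. At your on-rate, 250 pM for 30 minutes gives 0.9 expected events per site. Diluting to suit nominal capacity would leave almost nothing to count.

Locate beads by autofluorescence, separate their clouds with DBSCAN, and join consecutive localizations at one position into single events. Simulate a range of site numbers with your rates, and assign each bead the number that reproduces its event total. It should be near that total divided by 0.9.

Verify that half the movie gives the same answer and that noncomplementary beads are much quieter. For each batch, report the distribution of origami-equivalent accessible sites and the fraction of beads at background, and keep the same on-rate in later calculations.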